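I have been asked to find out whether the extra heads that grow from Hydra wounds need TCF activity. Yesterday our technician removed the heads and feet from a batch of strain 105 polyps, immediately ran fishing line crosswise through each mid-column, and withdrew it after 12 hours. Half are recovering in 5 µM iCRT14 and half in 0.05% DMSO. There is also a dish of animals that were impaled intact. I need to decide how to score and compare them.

Could the vehicle group fail to make heads, leaving the drug nothing to reduce? That happens with AEP, which turns on Wnt genes after impalement without building ectopic heads. It also happens at prolonged aboral wounds when the regenerating oral end is left attached.

These animals are 105, which responds. Their wounds are transverse, and the head and foot came off beforehand. I have no reason to change stocks or amputate again, so I will do the ordinary comparison.

Four days after injury, I will count ectopic tentacles on every animal, with the dish labels covered. I will record zeros and include everything from a lone tentacle to those on a complete lateral head. Tentacles on the normally regenerated head do not count. The animals impaled intact are my negative control and should have essentially none.

Then I will compare counts per animal between iCRT14 and DMSO. If the drug group has clearly fewer, I will report that as support for TCF dependence.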